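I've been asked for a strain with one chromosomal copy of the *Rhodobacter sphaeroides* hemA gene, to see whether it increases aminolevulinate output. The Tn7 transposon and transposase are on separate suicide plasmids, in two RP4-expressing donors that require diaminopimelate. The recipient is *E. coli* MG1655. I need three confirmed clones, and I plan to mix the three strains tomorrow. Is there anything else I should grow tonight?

The case I remember is wild-type *R. sphaeroides* as the recipient. There, this mating can leave the plates bare, and a seemingly superfluous conjugal helper recovers integrants. But only my gene comes from *Rhodobacter*. The cells receiving it are *E. coli*, where ordinary triparental Tn7 delivery works and will supply the few clones I need. A helper or a recipient pre-expressing the transposase would just add work. I'll grow the three strains, mate them with diaminopimelate, select without it and confirm three clones by junction PCR.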